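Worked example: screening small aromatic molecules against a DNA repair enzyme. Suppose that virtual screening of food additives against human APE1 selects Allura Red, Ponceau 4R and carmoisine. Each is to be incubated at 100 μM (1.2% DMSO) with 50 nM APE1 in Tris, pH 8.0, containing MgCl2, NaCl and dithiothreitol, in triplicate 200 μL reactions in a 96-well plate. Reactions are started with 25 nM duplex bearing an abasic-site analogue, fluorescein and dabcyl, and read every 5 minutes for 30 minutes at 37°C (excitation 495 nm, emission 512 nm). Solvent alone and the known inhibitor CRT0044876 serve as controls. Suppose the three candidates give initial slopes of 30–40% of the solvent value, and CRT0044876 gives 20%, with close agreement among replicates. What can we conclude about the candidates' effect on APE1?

Your three candidates are all intensely red azo dyes, with broad absorption bands peaking at roughly 500–520 nm. That covers both your excitation and emission wavelengths, so we need to estimate how much light survives in these wells.

Their extinction coefficients are roughly 20,000–25,000 per molar per centimetre. At 100 μM, with a depth of about 0.6 cm, that gives an absorbance of roughly 1.2–1.5 at each wavelength, whereas inner filtering becomes noticeable around 0.1. Averaging over the depth of a top-read well, I would expect only about 15–20% of the normal fluorescence, with the exact figure depending on the optics. That is ample to explain slopes of 30–40%. Because the loss multiplies every increment of signal, it lowers the slope reproducibly and survives background subtraction. Neither the solvent nor the CRT0044876 wells contain these dyes, so neither reveals it.

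Direct collisional quenching is much smaller. With a fluorescein lifetime of about 4 ns, even diffusion-limited encounters at 100 μM would remove less than 1% of the signal. Quenching through binding is possible, but you don't need it to explain the result.

I would also check the timing. You have 50 nM enzyme and only 25 nM substrate, and active APE1 can cleave this kind of site within seconds. The substrate may well be gone before the five-minute reading, in which case your slopes would mostly reflect endpoint brightness and could hide even substantial inhibition.

You therefore cannot conclude that these candidates inhibit APE1. Light absorption is the likeliest explanation for the reduction, although real inhibition remains possible. Add each dye at 100 μM to fully cleaved substrate and look for an immediate, comparable drop in fluorescence. Then measure cleavage on a denaturing gel, which separates dye from DNA, using enough dilution of APE1, probably to subnanomolar levels, to give a linear time course.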